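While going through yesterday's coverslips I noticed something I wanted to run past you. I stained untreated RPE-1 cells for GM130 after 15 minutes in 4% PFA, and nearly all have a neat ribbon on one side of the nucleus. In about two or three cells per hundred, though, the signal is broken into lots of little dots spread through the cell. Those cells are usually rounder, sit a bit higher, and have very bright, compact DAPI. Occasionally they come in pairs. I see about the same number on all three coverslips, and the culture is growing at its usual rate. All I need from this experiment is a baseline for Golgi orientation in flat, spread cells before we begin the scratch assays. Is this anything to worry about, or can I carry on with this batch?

You can carry on with this batch. Those are almost certainly mitotic cells. The Golgi ribbon breaks into small fragments and vesicles during mitosis, then reassembles in each daughter. Rounding up and bright, compact DAPI fit that well, and the pairs are daughters finishing division. Two or three per hundred is reasonable for a growing RPE-1 culture.

For reassurance, focus through the DAPI in a few at high magnification. You should see condensed chromosomes, metaphase plates or two separating masses. Dying cells would instead tend to have smooth, unevenly sized chromatin beads and a blebbing outline.

For the baseline, I would do the following:

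1. Set your exclusions before scoring. Keep flat cells with an intact interphase nucleus, and leave out mitotic cells and newly divided pairs. Decide from DAPI and cell shape so that Golgi appearance doesn't bias selection.

2. Measure the angle from the centre of the nucleus to the centre of the GM130 signal, relative to a fixed image axis. About 100 cells per coverslip across several fields is a sensible start.

3. Use the scoring rule you plan for the scratches. Usually, a cell counts as oriented if its Golgi lies within the 120 degree sector facing the wound, so unwounded cells should give about 33% towards an arbitrary direction.

If these coverslips are subconfluent, also fix a monolayer immediately after scratching, as that gives you a baseline at matching density.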